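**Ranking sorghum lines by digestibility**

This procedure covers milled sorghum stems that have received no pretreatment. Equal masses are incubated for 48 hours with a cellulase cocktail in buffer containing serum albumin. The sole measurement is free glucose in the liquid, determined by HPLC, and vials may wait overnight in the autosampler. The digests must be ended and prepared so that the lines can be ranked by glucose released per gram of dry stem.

Stop these digests with heat as usual. Heating is a concern when liquid from raw biomass will be probed for arabinogalactan or rhamnogalacturonan-I, since much of their antibody signal can disappear, probably through precipitation with linked proteins. Here the analyte is free glucose, which stays dissolved when proteins coagulate.

1. Run enzyme-only blanks and replicate no-enzyme stem controls, because both the cocktail and the stems can contain sugar.
2. Hold the tightly capped tubes at 95 °C for 10 minutes. This inactivates ordinary cellulases, so glucose does not accumulate while vials wait.
3. Cool the tubes before opening them, because escaping vapor would concentrate the samples.
4. Centrifuge, then filter the liquid at 0.2 µm, to keep particles and coagulated protein off the column.
5. Quantify glucose against standards and subtract both backgrounds, so that only enzymatic release is counted.
6. Multiply the corrected concentration by the digest volume and divide by dry stem mass, which puts all lines on the same basis for ranking.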